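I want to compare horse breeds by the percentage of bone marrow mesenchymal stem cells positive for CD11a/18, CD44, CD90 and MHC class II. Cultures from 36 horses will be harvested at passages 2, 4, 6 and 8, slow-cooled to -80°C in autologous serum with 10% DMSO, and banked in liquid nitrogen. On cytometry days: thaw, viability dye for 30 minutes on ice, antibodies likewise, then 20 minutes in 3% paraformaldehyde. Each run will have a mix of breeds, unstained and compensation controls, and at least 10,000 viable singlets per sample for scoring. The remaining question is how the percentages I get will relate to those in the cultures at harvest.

The cells are stained straight after thawing, with no recovery culture, so what matters is whether freezing strips these markers or preferentially kills one subset. All four are membrane-anchored proteins that generally survive slow freezing in 10% DMSO, and an hour on ice allows little turnover. Modest dimming would rarely turn a clearly positive cell negative. Dead cells, which bind antibody nonspecifically, are labelled before fixation and excluded.

Selective death would have to be substantial and strongly tied to a marker. As a rough illustration, if half the cells were positive and survival were 80% for positives and 90% for negatives, I would measure 47%. Near 0% or 100%, the shift would be smaller still. There is little reason to expect much stronger selection in passaged cultures, and every breed shares the same handling and runs.

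The percentages among viable thawed cells should therefore be close to those at harvest, probably within a few points, and I can compare breeds at each passage as planned.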